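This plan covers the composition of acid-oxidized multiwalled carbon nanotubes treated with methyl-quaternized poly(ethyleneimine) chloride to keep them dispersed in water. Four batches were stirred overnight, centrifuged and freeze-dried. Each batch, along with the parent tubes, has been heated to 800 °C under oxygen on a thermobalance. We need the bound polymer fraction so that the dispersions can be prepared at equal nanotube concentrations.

Thermobalance signals come from everything that burns away. Coated tubes apparently burn while bare ones remain stable, so even blank-subtracted losses may overstate polymer two- to threefold.

Composition will instead be determined by nitrogen elemental analysis of the thoroughly washed batches, parent tubes and the exact chloride polymer, each dried. With N denoting nitrogen mass percent, polymer wt% = 100 × (N_batch − N_parent)/(N_polymer − N_parent). Tubes make up the balance.

Since premature combustion is only inferred, we will look for losses substantially exceeding that polymer content plus the parent tubes' share.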